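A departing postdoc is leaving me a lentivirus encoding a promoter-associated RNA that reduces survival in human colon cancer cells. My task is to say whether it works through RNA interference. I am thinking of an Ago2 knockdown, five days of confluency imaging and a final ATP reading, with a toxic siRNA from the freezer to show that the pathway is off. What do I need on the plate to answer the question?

I should add a lentiviral seed-acting shRNA, shL3, and its scrambled partner, selected alongside my RNA with and without knockdown. HCT116 derivatives deprived of Ago2 resist transfected seed-acting siRNAs but still succumb to expressed shRNAs, so the freezer siRNA cannot tell me the pathway is off. That result varies between labs, and these wells will check it in my cells. I'll open the shL3 curves first. Only if knockdown rescues them will I count continued killing by my RNA against RNA interference. Otherwise, I'll report a failed rescue as inconclusive.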